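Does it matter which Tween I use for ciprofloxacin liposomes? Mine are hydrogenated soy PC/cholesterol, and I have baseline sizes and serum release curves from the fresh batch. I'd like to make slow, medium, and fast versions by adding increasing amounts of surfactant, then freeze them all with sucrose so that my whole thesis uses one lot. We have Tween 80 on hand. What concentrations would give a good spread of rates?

It matters a lot. Tween 80 (polysorbate 80) agglomerates these liposomes when frozen, and sucrose won't rescue them. Use polysorbate 20 or Brij 30, and freeze a test sample of anything else, however similar it looks.

Even so, your frozen series would mostly differ in burst size. Ciprofloxacin crystallizes inside the vesicles on freezing, and with less dissolved drug, whatever stays encapsulated comes out at around half its unfrozen rate. For a version that is fast all the way through, add 0.2–0.4% polysorbate 20 under hypotonic conditions and never freeze it.

If small, medium, and large bursts are useful, adjust to 12.5 mg/mL ciprofloxacin and 90 mg/mL sucrose (about 4:1 sugar to lipid by weight). Add polysorbate 20 at 0.05%, 0.1%, or 0.2% to free about a tenth, a sixth, or a third of the drug. Brij 30 at 0.05–0.3% reaches about a fifth, but adds a few tens of nanometers to vesicle size. Keep an unfrozen reference and freeze a surfactant-free one.

Give the mixtures thirty minutes, then snap-freeze 1 mL per tube in liquid nitrogen. Freezing at −50°C is possible, though leakage can be higher and less consistent. Thaw at room temperature and vortex. Check for deposits or increasing cloudiness at once and half an hour on, and drop any tube that has either. Make your final concentration choices from freshly thawed free-drug values, as readings before freezing miss most of the leak. Don't leave tubes overnight, because the leaked drug can crystallize.

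For rates, use 50% serum at 37°C and report 100 × (R30 − R0)/(100 − R0), with R being percent free at each minute mark. To see whether only the burst differs, test each curve against B + (1 − B/100) × F(t). Here B is percent burst and F(t) is percent released by the frozen surfactant-free reference.

The supporting data are thin, so run a replicated pilot before using up your lot.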